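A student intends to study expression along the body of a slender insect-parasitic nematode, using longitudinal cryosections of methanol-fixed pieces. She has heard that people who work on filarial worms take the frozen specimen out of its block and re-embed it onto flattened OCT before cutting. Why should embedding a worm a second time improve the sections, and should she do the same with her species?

The likely reason is orientation. A blade passes through a single plane, and a long, slender specimen escapes that plane at even a small tilt. Squaring the original block aligns only its surface, whereas a flat bed gives the worm itself something level to lie on. Fresh OCT and refreezing might instead support the tissue better, but the procedure is useful on either account.

In methanol-fixed Brugia malayi pieces about 150 µm wide, re-embedding makes intact longitudinal sections easier to obtain and leaves the RNA integrity number about the same. The easier cutting is known through laboratory practice and has no yield figure attached. In another species the benefit is unknown, so the student should begin with a few matched spares.

She should lay half of them, as 5 mm pieces, on flattened OCT on the chuck, cover and freeze them. She should then cut these and the original blocks alternately at 8 µm, count intact full-length sections, and compare RNA integrity in duplicate, pooling 2-3 pieces per extraction. If orientation is limiting, she can expect more whole sections. She should adopt re-embedding if that gain appears with RNA integrity preserved, and otherwise cut the original blocks.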